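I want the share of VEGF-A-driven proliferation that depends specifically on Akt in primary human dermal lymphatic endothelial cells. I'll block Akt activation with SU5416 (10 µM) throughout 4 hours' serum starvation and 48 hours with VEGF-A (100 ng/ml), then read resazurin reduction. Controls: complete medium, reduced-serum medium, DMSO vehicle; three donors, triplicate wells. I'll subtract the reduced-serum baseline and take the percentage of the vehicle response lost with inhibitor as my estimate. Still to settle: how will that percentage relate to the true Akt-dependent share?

SU5416 inhibits the kinase activity of VEGFR-2, the main receptor through which VEGF-A drives endothelial proliferation. It prevents Akt activation by shutting off the receptor, so it also removes the other signals that start there, including the PLCγ–PKC–ERK1/2 route.

Would losing ERK as well matter? It would be harmless only if ERK and the other branches contributed little beyond what already requires Akt. ERK is a major mitogenic output of VEGFR-2, so I cannot assume that. At 10 µM, SU5416 should remove most or all of the VEGF-A response whether Akt's true share is small or large. For illustration, if a selective Akt block would remove 40%, SU5416 could still remove nearly 100%. The DMSO control, baseline subtraction and three donors cannot separate the branches, and lowering the dose would just weaken them together.

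My percentage will therefore measure dependence on the receptor and will probably overestimate the Akt-dependent share, possibly by a lot. The two would agree only if nearly the whole response required Akt, which this experiment cannot tell me.

I'll change the plan to use a selective Akt inhibitor such as MK-2206, titrated around 1 µM, and confirm by blot that phospho-Akt is suppressed while VEGF-A still induces phospho-ERK. Akt knockdown would provide an independent check. I'll include inhibitor without VEGF-A, so that each response is measured against its own baseline. Because Akt also supports metabolism and survival, both of which affect resazurin reduction, I'll confirm the result with EdU incorporation and cell counts.

For each donor, the estimate will be 100 × [1 − (VEGF-A increment with Akt inhibitor ÷ VEGF-A increment with vehicle)]. SU5416 stays in as the positive control for receptor blockade.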